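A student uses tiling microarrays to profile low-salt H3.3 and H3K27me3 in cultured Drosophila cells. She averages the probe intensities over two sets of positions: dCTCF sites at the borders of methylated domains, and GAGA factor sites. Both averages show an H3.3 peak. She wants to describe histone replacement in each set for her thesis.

**Do both peaks indicate rapid replacement?**

No. New-histone labeling rises with H3.3 at GAGA factor sites, but drops below nearby chromatin at dCTCF borders. Using arrays does not remove this reversal.

**What should she measure?**

She should hybridize DNA from metabolically labeled nucleosomes of the same cells, account for occupancy and compare each set's peak position with its flanks.

**What can she write meanwhile?**

She can report H3.3 enrichment at the borders, adding that existing labeling suggests slower replacement there, although that rests on averages from one cell line.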